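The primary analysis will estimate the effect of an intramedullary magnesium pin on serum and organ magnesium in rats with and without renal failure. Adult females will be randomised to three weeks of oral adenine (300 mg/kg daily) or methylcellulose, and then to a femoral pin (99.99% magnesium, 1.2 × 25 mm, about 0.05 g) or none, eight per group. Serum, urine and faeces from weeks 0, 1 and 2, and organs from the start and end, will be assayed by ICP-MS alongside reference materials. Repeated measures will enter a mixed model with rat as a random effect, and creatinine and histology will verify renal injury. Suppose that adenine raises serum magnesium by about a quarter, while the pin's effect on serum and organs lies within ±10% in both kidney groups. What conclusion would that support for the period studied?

Let's put the magnesium budget on the board first. The pin holds about 50 mg and has about 1 cm² of surface. If pure magnesium in marrow corrodes at a few tenths of a millimetre a year, we get roughly 0.1–0.3 mg a day. A rat eats roughly 20–40 mg a day in chow and absorbs several milligrams or more. So the pin adds a few percent to what the kidneys already handle. To move serum by more than 10%, we would probably need several times that release, or almost no remaining excretion. A small effect is what we should expect, and it is a real answer for this implant, though it says little about larger loads.

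Next, could the kidneys have recovered once adenine stopped, leaving us with no real test? Some improvement is likely, but three weeks of adenine leaves crystal deposits, tubular damage and fibrosis that are unlikely to clear in a fortnight. We also have creatinine and histology to verify injury, and serum magnesium is up by a quarter. That rise shows both that magnesium handling is disturbed and that our assay can see a change.

Could steady serum hide retention elsewhere? We measure organs directly, with urine and faeces as supporting evidence, so substantial soft-tissue accumulation should show. Magnesium may well be enriched in the bone beside the pin, but that is a local effect and doesn't alter the systemic finding.

Taking ±10% as the range covered by our confidence intervals, we can conclude that over two weeks this pin caused no change greater than about 10% in serum or sampled organ magnesium, even in rats with adenine-induced renal failure. The raised serum magnesium is attributable to the renal model. That conclusion applies to this implant size and degree of injury, and doesn't extend to the pin's full degradation period.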